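Red fluorescence fills the nuclei of some root cells, I read, even though the mCherry reporter is directed to the endoplasmic reticulum. These cells receive free protein from their neighbours, so counting them widens the apparent expression domain. What I take from this is that where something accumulates and where it originates are separate questions.

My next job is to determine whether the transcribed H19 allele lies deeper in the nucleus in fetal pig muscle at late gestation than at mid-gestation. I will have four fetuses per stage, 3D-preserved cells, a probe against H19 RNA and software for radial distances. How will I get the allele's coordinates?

Using the transcript would make me answer a question about origin with a measurement of accumulation, which goes wrong whenever the product can leave. My gene is the expressing root cell, and its RNA is the mCherry. Only about a quarter of single H19 spots in this tissue lie near a locus, and the rest have probably migrated. I could mistake RNA redistribution for gene movement, in an unknown direction. Botanists can recognise imported protein by its pattern, but I have no such clue.

One compact spot will count only as RNA position unless DNA FISH confirms coincidence. At each stage I will secure the RNA signal with tyramide, denature, and probe the locus. If many spots lie more than about 1 µm from both alleles, I will use nascent IGF2 RNA to identify the paternal copy, and take my coordinates from the remaining, presumably maternal DNA signal.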